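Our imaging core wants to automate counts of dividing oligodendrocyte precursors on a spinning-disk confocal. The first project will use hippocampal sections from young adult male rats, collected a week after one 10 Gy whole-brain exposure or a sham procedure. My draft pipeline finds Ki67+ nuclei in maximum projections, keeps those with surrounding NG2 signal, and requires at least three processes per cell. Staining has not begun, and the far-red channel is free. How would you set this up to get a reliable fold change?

The objects your pipeline detects arise whenever a cycling nucleus sits within branched NG2 staining. Oligodendrocyte precursor cells (OPCs) produce that pattern, but in adult male rats dividing microglia can also label for NG2, and most keep enough branches to defeat a shape filter. Some probably bear NG2 themselves. Under your conditions, dividing microglia rise roughly eightfold, which could make the real OPC increase look larger than it is.

1. Put Iba1, which marks microglia and macrophages, in the far-red channel. Begin with a few irradiated brains and a few age-matched shams.

2. Prepare single-stain slides to check bleed-through, and omit the NG2 primary from another slide to establish background.

3. Acquire stacks in 0.5 µm steps and segment them in three dimensions. A projection can lay one cell's cytoplasm over another cell's nucleus.

4. Find all NG2+/Ki67+ cells, and flag those whose nucleus is enclosed by Iba1+ cytoplasm. A passing process does not qualify. Compare a sample of the software's calls with blinded manual scoring.

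5. Calculate c, the flagged count divided by the full NG2+/Ki67+ count, separately for each group. This step determines how much your answer changes: corrected fold change = unfiltered fold change × (1 − c_exposed)/(1 − c_sham). Equal fractions leave the ratio intact, even when both densities are too high. A greater fraction after exposure inflates it.

6. Where c is appreciable in either group, first try a classifier that accepts only Ki67+/NG2+/Iba1− cells as presumptive OPCs. Test that rule on additional sections stained for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells in adult rats express PDGFRα, so look for it in accepted cells and for its absence in rejected ones.

7. Export dividing presumptive OPCs and dividing Iba1+ cells per cubic millimeter for each animal.

Build the pipeline with the Iba1 channel now, and release unfiltered counts only if c is negligible in both groups.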